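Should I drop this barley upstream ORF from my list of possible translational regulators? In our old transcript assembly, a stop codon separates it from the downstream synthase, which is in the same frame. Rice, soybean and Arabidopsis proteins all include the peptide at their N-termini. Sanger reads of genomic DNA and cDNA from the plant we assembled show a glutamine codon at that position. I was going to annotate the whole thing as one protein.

Rejecting candidates because distant species show fusions is the usual practice, and it can lose real regulators, whose splice variants may leave about a quarter of homologous transcripts fused. That concern applies when a separate upstream ORF really exists in most transcripts. Your Sanger reads show that the separating stop is an assembly error, so this transcript has one continuous reading frame, matching the other species. Go ahead and drop the candidate, correct the base, and annotate the full-length synthase.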